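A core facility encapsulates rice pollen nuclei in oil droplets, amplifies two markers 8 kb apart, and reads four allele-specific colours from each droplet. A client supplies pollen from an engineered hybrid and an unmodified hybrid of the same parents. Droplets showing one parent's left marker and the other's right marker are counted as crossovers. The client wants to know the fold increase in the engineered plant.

A droplet can look recombinant without any crossover, for example when it holds two different parental nuclei and each loses one signal. Over short intervals, artefacts can rival genuine events.

Per genotyped nucleus, therefore, observed rate ≈ true rate + artefact rate. Combine pollen from the two parents and process it in parallel. Its true rate is zero, so its observed rate, M, estimates the artefacts.

For engineered and unmodified rates E and U, the fold change follows as (E − M)/(U − M), whereas E/U shrinks toward one. Laboratories' results vary, so check M across replicates on your instrument.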